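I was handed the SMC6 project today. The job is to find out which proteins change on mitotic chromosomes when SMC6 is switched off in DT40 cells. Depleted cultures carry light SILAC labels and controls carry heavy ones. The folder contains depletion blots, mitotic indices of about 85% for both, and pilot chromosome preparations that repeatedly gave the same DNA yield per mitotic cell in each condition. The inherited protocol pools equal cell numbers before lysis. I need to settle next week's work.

The matching DNA yields are what matter most in that folder. They tell me that depleted and control chromosomes come through our purification equally well.

I looked for them because removing an SMC protein can spoil this kind of comparison. Condensin loss appears to weaken chromosomes, so that roughly half go missing relative to controls in the same tube. Their proteins then look reduced, and a histone correction may not save the data. In that situation I would purify each population alone and combine equal amounts of DNA. But that problem requires unequal recovery, which our pilots do not show. Splitting the preparations would only give up the benefit of shared handling losses. I will keep the inherited protocol.

1. I will use the same depletion time, buffers and gradients as the pilots, since the yields vouch only for those conditions.
2. At harvest, I will confirm depletion and label incorporation, and check that both cultures are still at least about 80% mitotic so that few nuclei come along.
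3. I will count the cells, pool equal numbers, and take them through lysis, purification, digestion and mass spectrometry as one sample.
4. For each protein I will calculate R as light over heavy. I expect all four core histones to sit close to one, and I will look at them before adjusting anything.
5. Provided they do, I will report log2(R_protein/R_H4), which takes out small counting errors.
6. I will see whether SMC5 and the other partners of SMC6 drop selectively, repeat with independent cultures, and follow up the interesting proteins by microscopy in intact cells.

If we later lengthen the depletion or alter the lysis, I will measure the yields again. For next week, both cultures go into one tube.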